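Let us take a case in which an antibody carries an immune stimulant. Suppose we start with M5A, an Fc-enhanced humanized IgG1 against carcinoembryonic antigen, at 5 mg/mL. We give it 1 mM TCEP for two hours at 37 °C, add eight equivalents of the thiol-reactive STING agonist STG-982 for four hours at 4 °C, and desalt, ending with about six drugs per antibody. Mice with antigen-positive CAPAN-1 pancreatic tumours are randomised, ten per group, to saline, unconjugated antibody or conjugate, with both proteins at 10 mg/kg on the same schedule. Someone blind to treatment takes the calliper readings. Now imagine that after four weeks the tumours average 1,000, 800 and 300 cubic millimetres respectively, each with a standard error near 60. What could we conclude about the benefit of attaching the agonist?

I'll start with the size of the effect. Conjugate-treated tumours are 500 cubic millimetres smaller than antibody-treated ones, and the standard error of that difference is about 85. That is nearly six standard errors, with a 95% interval of roughly 320 to 680. The 200 separating antibody from saline is much less secure, at a little over two standard errors.

Could the chemistry have spoiled the comparison by weakening CEA binding? Only the conjugate was reduced and loaded with drug, so I have to consider it. But TCEP under these conditions mainly opens the exposed interchain disulfides, which lie away from the binding loops. The buried disulfides within the domains generally survive, and noncovalent contacts hold the chains together, so I would expect little loss of affinity. Six drugs per antibody might also speed clearance or blunt Fc function. All these changes would tend to handicap the conjugate, however, so they could make me underestimate the agonist's contribution but would hardly create a 500 cubic millimetre advantage.

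What about unattached agonist carried through the preparation? Eight equivalents went in and about six attached, leaving at most about two before desalting. A mouse receives roughly 1.3 nanomoles of antibody per dose, so even 90% removal would leave only about 0.3 nanomoles of free compound. That is far below usual systemic doses of free STING agonists, and an unlikely explanation for this much tumour control.

I would conclude that attaching the agonist substantially improves this antibody's antitumour activity in this model. At four weeks, tumours are about 62% smaller than with the same dose of unconjugated antibody and 70% smaller than with saline. The further claims that the benefit requires CEA targeting, or exceeds that of giving the two components separately, would need a nonbinding conjugate and an antibody plus free agonist arm, respectively.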